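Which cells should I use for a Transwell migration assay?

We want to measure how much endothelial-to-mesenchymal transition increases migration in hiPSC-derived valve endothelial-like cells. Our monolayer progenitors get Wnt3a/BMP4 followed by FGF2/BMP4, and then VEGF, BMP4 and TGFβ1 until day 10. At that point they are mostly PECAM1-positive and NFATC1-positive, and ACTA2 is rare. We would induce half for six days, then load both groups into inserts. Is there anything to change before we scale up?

Make a fresh batch with VEGF as the only specification factor, and keep your controls in VEGF through day 16. Cells made your way can pass day-10 staining and then become mesenchymal unprompted, probably because BMP4 and TGFβ1 promote that transition. You could end up comparing two mesenchymal populations and underestimating the effect on migration.

1. Prepare progenitors as you do now. On day 4, replate them on Matrigel at 100,000 cells/cm² in E6 with 100 ng/mL VEGF-165, including 10 µM Y27632 for the first day.
2. Feed every other day until day 10 with E6 and 100 ng/mL VEGF. Leave out BMP4, TGFβ1 and FGF2.
3. Measure yield by flow cytometry and save day-10 reference samples. Expect close to nine in ten cells to carry each of GATA4, PECAM1 and NFATC1. Other progenitor protocols can yield far fewer with VEGF alone.
4. From day 10 to day 16, maintain controls in the full 100 ng/mL VEGF, since stability at lower doses is unestablished. Give the induced group E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1 instead of VEGF.
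5. At the assay endpoint, compare both groups with the day-10 samples. Controls should still be cobblestoned, with PECAM1 and nuclear NFATC1, and show no marked rise in COL1A1, POSTN, CDH2 or TWIST1. If sequenced, they should cluster with day-10 cells, away from induced cells.
6. Count ACTA2-positive cells, expecting roughly one in seven in controls and about half after induction. If the controls pass, compare migration from equal numbers of loaded cells.

Support for this recipe is limited to one line and ends at day 16, and other labs have mixed results. Some cultures last several passages before drifting, so stain uninduced wells over time for each line you use. Keep your existing batch only if it proves stable through your endpoint.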